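A fly geneticist would naturally assume that cells given a recombination reporter, its activator and its recombinase will light up. Yet a reporter inserted within a native gene can stay dark in one cell type, possibly because it is silenced along with that gene. Counting bright cells could therefore undercount recombination.

Immunologists risk a similar error when they select T cell receptor chains by whether the cells multiply on meeting a tumour. Some chains enable killing without measurable division, perhaps because division needs stimulation that the tumour barely supplies. Both tests demand something beyond the event being sought.

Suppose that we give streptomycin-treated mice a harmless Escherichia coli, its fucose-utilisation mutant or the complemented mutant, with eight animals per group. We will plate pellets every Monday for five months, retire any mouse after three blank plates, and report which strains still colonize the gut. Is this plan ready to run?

Not yet, because it infers residence from departure, and a test with an added requirement misses whatever fails that requirement. Living in the gut corresponds to recombining or killing, and appearing in a pellet to glowing or dividing. The plan risks exaggerating the mutant's defect and understating its rescue.

For unknown reasons, strains undetectable in feces for two or three months can persist in gut contents, sometimes at 10 to 100 times the fecal detection limit. A complemented strain that vanishes from pellets can even match the wild type internally. So keep every mouse to a common endpoint, take a last pellet, and collect contents separately from the proximal small intestine, ileum, cecum and colon. Weigh and homogenize each sample, plate dilutions on the selective medium used for feces, and judge colonization and rescue segment by segment.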